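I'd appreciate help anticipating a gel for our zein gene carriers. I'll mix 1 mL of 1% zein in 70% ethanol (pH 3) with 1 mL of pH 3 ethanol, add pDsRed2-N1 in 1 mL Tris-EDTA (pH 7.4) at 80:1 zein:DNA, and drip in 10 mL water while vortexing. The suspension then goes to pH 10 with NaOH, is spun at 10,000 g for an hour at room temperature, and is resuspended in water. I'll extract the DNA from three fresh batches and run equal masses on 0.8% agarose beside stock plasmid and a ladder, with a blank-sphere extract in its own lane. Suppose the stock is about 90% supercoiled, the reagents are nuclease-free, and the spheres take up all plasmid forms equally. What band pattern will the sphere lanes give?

I need only one nick to relax a supercoiled plasmid, so I want to know whether any step cuts an appreciable fraction of these roughly 4.7 kb molecules. Losing most of the supercoiled band would take about one nick per plasmid or more.

Acid is my strongest candidate, because depurination leaves sites that alkali can later cleave. But the DNA arrives in Tris-EDTA, which consumes much of the small amount of acid in 2 mL at pH 3, and water then dilutes the mixture further. With only minutes of exposure at room temperature, I would roughly estimate that a few percent to a tenth of the molecules acquire a lesion, and not all of those will become nicks. A long hold in acid would be needed to change the picture. Ethanol itself does not break the backbone.

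Next I consider the hour at pH 10. DNA lacks the 2′ hydroxyl that makes RNA alkali-labile, and irreversible denaturation of closed circles needs a pH above about 12. Even alkaline-lysis preparations yield supercoiled plasmid, so I expect little harm here if the NaOH is mixed in promptly.

Vortexing can shear long genomic DNA, but a compact plasmid of this size tolerates it well, and spinning at 10,000 g adds no meaningful stress. With no nucleases and no preferential uptake, I see nothing else that should substantially shift the proportions.

I therefore expect all three sphere lanes to resemble the stock, with a dominant, fast supercoiled band and a weaker, slower open-circular band. The latter may be somewhat stronger than in the stock, leaving roughly 75–90% supercoiled. I expect little or no linear band at 4.7 kb and no degradation smear. The supercoiled band should run ahead of that position on a linear ladder, and the blank-sphere lane should show no DNA bands.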